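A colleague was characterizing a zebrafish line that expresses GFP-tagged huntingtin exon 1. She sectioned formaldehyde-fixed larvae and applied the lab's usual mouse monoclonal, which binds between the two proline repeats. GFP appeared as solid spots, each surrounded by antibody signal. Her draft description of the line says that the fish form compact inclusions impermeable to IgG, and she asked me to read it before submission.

My review was that "impermeable" goes beyond her images. GFP places protein in the center, but cannot say whether antibodies get there. Huntingtin inclusions outlined by one monoclonal can be stained throughout by another against the same proline-rich domain, with no retrieval at all.

I asked her to stain spare sections with her current clone plus one against the pure proline repeats, raised in a different species. She should leave out retrieval, which could change the contrast under test, and process nontransgenic siblings in parallel. For every inclusion visible with either antibody, she should plot both intensities across its middle and record each as ringed, filled or unlabeled.

Should the new antibody occupy the dark center, general IgG exclusion becomes unlikely, and the draft should say that epitope availability differs between edge and interior. Should both trace the edge, she ought to try further clones. Even unanimous rings would leave poor penetration, masking and epitope loss undecided. These patterns are known mainly from qualitative mammalian imaging, so her fish could behave differently.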